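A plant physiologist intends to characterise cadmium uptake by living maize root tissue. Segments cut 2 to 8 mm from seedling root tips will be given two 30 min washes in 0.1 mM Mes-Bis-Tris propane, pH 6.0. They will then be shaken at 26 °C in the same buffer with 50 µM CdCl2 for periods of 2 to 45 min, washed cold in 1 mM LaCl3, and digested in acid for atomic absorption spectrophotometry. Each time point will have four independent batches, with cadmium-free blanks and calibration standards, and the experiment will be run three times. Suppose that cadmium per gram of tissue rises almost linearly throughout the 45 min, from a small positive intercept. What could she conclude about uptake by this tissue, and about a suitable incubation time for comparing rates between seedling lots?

Short uptake assays with a desorption wash were developed largely on excised cereal roots, so her material suits the method. They rely on thin, well-aerated tissue with working membranes and on surface-bound metal being removable.

Cadmium could injure the tissue during the assay, but to distort the rate it would have to act within minutes. Failing respiration should flatten the curve, while growing leakiness should bend it upwards. Near-exact cancellation for 45 minutes is unlikely, so her linear course argues against important progressive damage at 50 µM.

Walls and cut ends could also retain cadmium. However, binding in such thin segments should be mostly rapid, appearing as an intercept, and hers is small after lanthanum washing. Slow binding would have to continue steadily and resist lanthanum to account for the slope, which is less likely than cellular uptake. A parallel incubation on ice would help estimate its share.

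She can reasonably conclude that the tissue takes up cadmium at a steady net rate for 45 minutes, with little residual surface binding, although this does not identify the transport mechanism. About 15 to 20 minutes is suitable for comparing lots under these conditions, giving a signal well above the intercept while staying comfortably within the linear range.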